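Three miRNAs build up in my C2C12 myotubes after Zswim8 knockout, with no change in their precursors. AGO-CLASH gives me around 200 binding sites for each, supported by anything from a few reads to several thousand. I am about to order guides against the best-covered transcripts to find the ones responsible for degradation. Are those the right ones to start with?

They may well be ordinary targets. In mammalian cells, heavy coverage says little about decay, which usually depends on extensive pairing at the miRNA's 3′ end.

Let even modest coverage count as binding. Demand a perfect seed match, no more than seven straight mismatches after it, at least six straight pairs in the miRNA's last 13 nucleotides, and positive vertebrate phyloP for both paired stretches. Then order guides for the sites with the most negative binding energy to the 3′ region alone.

Reports are mixed, so first try this ranking on a known pair, such as Cyrano and miR-7.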